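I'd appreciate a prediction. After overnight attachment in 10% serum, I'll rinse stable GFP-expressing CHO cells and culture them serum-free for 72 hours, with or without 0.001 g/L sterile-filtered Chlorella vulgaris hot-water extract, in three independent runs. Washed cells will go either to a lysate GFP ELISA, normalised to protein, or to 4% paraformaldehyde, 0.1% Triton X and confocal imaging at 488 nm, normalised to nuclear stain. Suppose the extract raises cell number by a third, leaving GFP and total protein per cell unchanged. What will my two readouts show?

Both readouts are ratios, so the question is what happens to each numerator and denominator.

In the ELISA, a third more cells with the same GFP content gives about 1.33 times as much GFP per well. Protein per cell is also unchanged, so total lysate protein rises by the same factor, and the two increases cancel.

In the images, you'll have about a third more cells per field on average, giving a third more summed green fluorescence and a third more nuclear signal. These cancel too. Any GFP brightness lost during fixation and permeabilisation should be the same fraction in both groups.

Could the algal extract add a signal that looks like GFP? Chlorella does contain fluorescent compounds, but 0.001 g/L is only 1 μg/mL of total extract, of which they make up a small part. Chlorophyll is poorly extracted by water and emits in the far red. Flavins can emit green under 488 nm excitation, but the traces added would be small beside the riboflavin already in ordinary medium. To matter, these compounds would have to accumulate in the cells, survive washing and Triton, and rival stably expressed GFP, which isn't realistic at this dose. The ELISA depends on antibodies recognising GFP, and there is no reason to expect traces of a hot-water algal extract left on washed cells to mimic it.

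You should therefore see essentially no difference between groups in either normalised readout. GFP per milligram of protein and GFP fluorescence per unit of nuclear stain will both give treated-to-control ratios of about 1.0, within run-to-run scatter. The extract's benefit will appear in the unnormalised values, with nuclei per field, total protein and total GFP per well each up by about a third.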